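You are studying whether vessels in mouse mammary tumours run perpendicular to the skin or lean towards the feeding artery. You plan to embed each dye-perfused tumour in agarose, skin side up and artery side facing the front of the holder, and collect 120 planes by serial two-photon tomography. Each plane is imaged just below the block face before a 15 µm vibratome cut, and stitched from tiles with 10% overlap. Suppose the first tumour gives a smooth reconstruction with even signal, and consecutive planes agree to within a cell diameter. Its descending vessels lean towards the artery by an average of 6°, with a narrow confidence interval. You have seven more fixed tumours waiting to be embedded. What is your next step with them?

A lean of 6° over a 15 µm step is a sideways shift of about 1.6 µm per plane. That is well below a cell diameter, so the agreement between consecutive planes cannot exclude a steady drift large enough to explain the whole result. Across 120 planes, it would add up to roughly 190 µm while looking perfectly smooth.

Would different sampling expose it? With a much shorter stack, random jitter would dominate. With a much longer one, jitter would average away, but a constant shear would keep the same angle and acquire an even narrower confidence interval. Measuring more vessels has the same limitation, because they all share one coordinate system.

Imaging below the face before cutting removes most of my concern about distorted slices. Even signal argues against depth-dependent loss of vessels, and 10% overlap should be adequate for stitching within a plane. Greater overlap would not establish that the stage rises along the assumed vertical. A modest error in cut thickness would rescale an existing lean, but could not create one.

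What remains is slight sideways travel of the stage, or creep of the block under repeated blade strokes. I have no evidence that either occurred. However, the artery always faces the front, so any such bias would point the same way anatomically in all eight tumours. Turning the specimen separates the explanations, since a real lean follows the artery while an instrumental one stays with the holder.

I would embed four of the seven with the artery facing the back and three facing the front, all with the skin level and uppermost, and image a reversed one next with unchanged settings. That gives four per orientation. Measuring lean towards the artery, the average of the two group means estimates the biology, and half their difference estimates the instrument's contribution. I am confident in that design, but would not yet call the 6° real.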